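Molecules often bind less well once deprived of whatever braces them. A protein fragment with two binding motifs can lose most of the weaker one's engagement after denaturing purification. Both motifs remain, but the local fold that possibly aligned them may not recover.

Similarly, proteins clipped free of their membrane-anchoring tails can stop interacting in yeast two-hybrid tests. The tail region may provide contact or orientation. Each preparation sacrifices something assumed not to matter.

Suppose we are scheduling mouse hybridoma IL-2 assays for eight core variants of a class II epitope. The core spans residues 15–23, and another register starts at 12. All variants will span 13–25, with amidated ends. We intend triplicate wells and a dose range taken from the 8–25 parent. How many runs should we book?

The schedule assumes that a reduced molecule behaves like the whole, although lost support generally lowers activity. Residues 11 and 12 are our equivalent of the clipped tail. Without them, curves may shift beyond the chosen doses, and weak variants may be scored as dead. Replication cannot correct that.

These positions, P-4 and P-3 before the core, can add severalfold to potency, probably by stabilising MHC binding. Glycines recover only part. The evidence comes mainly from one epitope, so settle the design before booking.

1. Build on native 11–25. Leave the rival anchor at 12, because deleting it can cost more than its competition.
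2. Pilot the unsubstituted 11–25 and 13–25 peptides beside the parent, with matching terminal chemistry.
3. Accept 13–25 only if EC50 and maximum are repeatedly preserved.
4. Set the panel's doses and number of runs from the chosen peptide's curve and its variation between days.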